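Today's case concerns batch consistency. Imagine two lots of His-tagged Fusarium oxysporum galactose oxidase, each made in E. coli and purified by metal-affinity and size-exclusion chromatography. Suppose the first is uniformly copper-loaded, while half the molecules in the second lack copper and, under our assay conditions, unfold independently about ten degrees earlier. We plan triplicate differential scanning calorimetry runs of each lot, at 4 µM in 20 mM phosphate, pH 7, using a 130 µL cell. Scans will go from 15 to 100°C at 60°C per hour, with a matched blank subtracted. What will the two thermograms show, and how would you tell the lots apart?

The first consideration is whether so little protein gives a measurable signal. At roughly 70 kDa, 4 µM is about 0.28 mg/mL, and the cell holds 0.52 nmol. A rough unfolding enthalpy of 1,000 kJ/mol gives 0.5 mJ, absorbed over five to ten minutes, or around 1–2 µW. Even half of that is comfortably measurable in a capillary microcalorimeter with a matched blank.

Phosphate could shift the melting temperatures relative to another buffer. However, both lots share it, its pH changes little on heating, and the ten-degree separation already applies under these conditions. Unfolding may also be irreversible, making peak positions dependent on scan rate, but that rate is shared too. The transitions would need widths approaching their separation to merge, whereas a cooperative protein of this size typically gives peaks several degrees wide.

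The first lot should therefore show one main endotherm from copper-loaded enzyme. The second should show two: one at essentially the same temperature with about half the area, and another about ten degrees lower from copper-free enzyme. The two areas need not be equal, because the copper-free form may unfold with less heat. After normalising to protein concentration, the extra early peak and the halved upper peak identify the second lot, and the ratio of upper-peak areas between lots estimates its copper-loaded fraction.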